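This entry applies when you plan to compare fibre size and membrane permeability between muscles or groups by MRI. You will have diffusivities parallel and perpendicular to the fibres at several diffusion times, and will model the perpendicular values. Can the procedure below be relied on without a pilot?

1. Fit regional curves with all three random permeable barrier parameters free. Fixing free diffusivity (D0) too high shrinks diameter and inflates permeability, and too low reverses this, however realistic the outputs look.
2. Refit with D0 at axial diffusivity, at your fitted fraction of it, and lower, because groups may carry different errors.
3. Leave permeability uninterpreted, since it is unstable or, with the time scale constrained, largely tracks D0.

These precautions need no pilot. Any borrowed fraction does need checking against step 1. Report only diameter rankings that survive every fit.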